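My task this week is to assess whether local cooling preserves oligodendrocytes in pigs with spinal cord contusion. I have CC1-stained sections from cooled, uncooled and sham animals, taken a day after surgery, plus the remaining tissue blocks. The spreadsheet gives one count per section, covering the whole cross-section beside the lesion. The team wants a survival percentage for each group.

Those whole-section counts include freshly injured grey matter. In mice, neurons there can become CC1-positive within 24 hours, while the marker stays serviceable in shams and injured white matter. That rests on little evidence and is not established in pigs, but it could inflate survival here, perhaps unequally between treatments.

I will therefore recount grey and white matter separately at matched distances from the epicenter. On new sections, I will combine CC1 with NeuN and SOX10, and estimate the neuronal fraction of CC1 cells in each group. Shams alone cannot vouch for the marker. I will also watch for large somata with large, pale nuclei, because injured neurons can have weak NeuN.

Above all, a grey matter cell enters my oligodendrocyte count only if it has both CC1 and nuclear SOX10. Then I can see whether cooling improves the counts per pig. Without that staining, I will give the team white matter figures and explain that the grey matter totals may include neurons.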